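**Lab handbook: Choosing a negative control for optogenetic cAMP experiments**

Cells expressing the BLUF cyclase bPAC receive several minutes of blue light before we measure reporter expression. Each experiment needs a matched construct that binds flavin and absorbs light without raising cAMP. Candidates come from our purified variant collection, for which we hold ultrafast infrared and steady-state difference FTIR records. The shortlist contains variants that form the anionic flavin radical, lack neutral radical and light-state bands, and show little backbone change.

Approve a control only after measuring its product formation under sustained light and in darkness. The shortlist criteria can admit an enzyme with roughly normal catalytic efficiency. Using it would make a real cAMP response look like a side effect of illumination.

1. **Mark every candidate as untested.** Ultrafast spectra report conversion per excitation, whereas minutes of light let rare, long-lived conversions accumulate. Weak FTIR bands provide no confirmation, because molecules that are active before illumination cancel in the subtraction.

2. **Take visible spectra with the lamp off and on.** Even a partial flavin red shift warns that signaling state is building up. An unshifted candidate still needs the remaining steps.

3. **Measure turnover under continuous illumination.** This step matters most. Include every candidate, wild type and an enzyme-free blank, using the intensity and duration planned for the cells. Follow pyrophosphate production through coupled NADH oxidation at 340 nm.

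4. **Compare absolute dark rates with wild type.** A light-to-dark ratio near one could describe either a dead enzyme or one that is always on. The latter would raise cAMP before the experiment began.

5. **Titrate ATP for anything active.** Fit v = kcat[E][S]/(KM + [S]) and record both constants and kcat/KM. Efficiency alone can conceal a reduced maximum rate, which matters when ATP is plentiful.

6. **Cross-check with stopped reactions.** Illuminate, quench, and then add the coupling reagents. This separates effects of light on the cyclase from effects on the detection system.

7. **Choose on measured rates.** Accept a candidate whose output is negligible in both conditions, then confirm that cellular cAMP stays at baseline.

Support for this precaution is narrow. It is not known how often such spectra mislead, or how much accumulation and dark activity each contribute, so test each construct individually.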